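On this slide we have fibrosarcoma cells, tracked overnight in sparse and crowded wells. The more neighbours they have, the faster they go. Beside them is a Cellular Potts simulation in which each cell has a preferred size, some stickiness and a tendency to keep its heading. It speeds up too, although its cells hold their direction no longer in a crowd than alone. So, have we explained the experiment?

Ask yourselves how those simulated cells get past each other. Nothing we specified forces their pixels to stay together. They may be crumbling and filtering through their neighbours, and extra speed without extra persistence should make you suspicious.

So give each cell its own colour, watch the crowd, and count the pieces, remembering that periodic edges wrap. Then run all densities again with just one change, a connectivity constraint, and verify that single cells still crawl properly. Rising speed can become falling speed. Interpret the increase only if it survives in unbroken cells.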